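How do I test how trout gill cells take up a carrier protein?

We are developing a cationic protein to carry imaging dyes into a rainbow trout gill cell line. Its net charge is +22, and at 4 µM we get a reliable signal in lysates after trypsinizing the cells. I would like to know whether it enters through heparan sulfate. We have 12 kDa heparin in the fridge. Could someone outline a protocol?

Build the experiment around a wide titration, because heparin can push uptake either way. If protein exceeds the sites available on long chains, large aggregates may form and uptake can climb severalfold, probably through endocytosis. Enough heparin inhibits instead. A single dose could therefore mislead you.

1. Work out R, the protein concentration divided by the chain concentration. Chains in µM equal µg/mL divided by kDa, so your R is 48 divided by the heparin dose in µg/mL.

2. Find n, the number of proteins a chain binds. Calorimetry is best, but dividing heparin's roughly 55 charges by your 22 gives a working value of 2.5.

3. Cover both sides of R = n, which falls near 19 µg/mL. Use 0, 2, 6, 20, 60 and 120 µg/mL, with the last two meeting the starting criterion for competition, R ≤ n/3. This step matters most. Low doses suppress uptake of some peptides, and results are inconsistent across labs, so locate any crossover before committing to replicate numbers.

4. Examine protein alone and low-dose and high-dose mixtures by dynamic light scattering. Do not spin or filter the mixtures before dosing, or you may discard the particles responsible.

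5. Retest any enhancing dose at 4 °C, where endocytosis stops but direct translocation can continue. Expect heparin to inhibit. Use protein alone at 4 °C as the reference, since chilling itself lowers entry.

6. Swap in a heparin fragment of around 20 sugar residues and check that it leaves the protein unaggregated.

An increase that accompanies particles, reverses on cooling and is lost with fragments points to aggregate endocytosis. It neither shows cytosolic delivery nor excludes heparan sulfate, so follow up with heparinases.

The evidence for this mechanism is limited and comes from work at 37 °C. Your cooler culture temperature, dye and serum may change the response.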